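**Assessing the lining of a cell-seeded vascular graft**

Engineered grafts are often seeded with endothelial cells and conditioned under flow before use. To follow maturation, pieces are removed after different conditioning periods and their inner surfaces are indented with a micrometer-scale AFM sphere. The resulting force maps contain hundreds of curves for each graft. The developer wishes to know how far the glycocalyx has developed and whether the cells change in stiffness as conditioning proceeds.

A maturing lining may be coated in some places and bare in others. A brush model supplies a length for both, because it treats the depth-dependent stiffening of a bare cell as a short brush on a stiff body. If all fits are combined, a coat that merely spreads appears to lengthen while the cells appear to soften. Medians share this fault. Curves must therefore be classified before their parameters are believed.

Begin with randomly located grids. Reasonable starting settings are a 4.5 µm diameter probe, a 3 µm pitch and a 0.5 nN load. Requiring a modulus plateau can eliminate bare sites, so omit that filter.

Determine shallow and deep moduli by fitting F = (16/9)E√R δ^(3/2) near contact and near full load, where R is probe radius and δ is indentation. The deep fit, with contact position Z₀, gives the separation h = Z₀ − Z + d + δ. Here d is deflection, and piezo position Z increases toward the graft. Estimate length L and grafting density N for every curve from F = 50k_BT R N^(3/2) L exp(−2πh/L), restricted to 0.2 < h/L < 0.9.

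Next, model log deep modulus and log L from hundreds of curves as a mixture of two Gaussians, retaining the best of many random initializations. Place each curve in its more probable component. Long, soft sites are covered and retain L, N and the deep modulus. Short, stiff sites are bare and retain only the shallow modulus.

Describe each graft by its covered fraction, covered-site length and the cell modulus of each class, using geometric means for lengths and moduli. Multiply covered fraction by mean covered-site NL to obtain effective coverage.

The procedure has only modest support from mouse arteries, without staining, and "bare" denotes no mechanically detectable brush. Since two components always emerge, confirm that labels form patches, that covered sites have shallow moduli of about 0.1–0.5 kPa, and that partial hyaluronidase treatment shifts membership toward bare without much moving the centers. A uniformly coated lining needs no classification.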